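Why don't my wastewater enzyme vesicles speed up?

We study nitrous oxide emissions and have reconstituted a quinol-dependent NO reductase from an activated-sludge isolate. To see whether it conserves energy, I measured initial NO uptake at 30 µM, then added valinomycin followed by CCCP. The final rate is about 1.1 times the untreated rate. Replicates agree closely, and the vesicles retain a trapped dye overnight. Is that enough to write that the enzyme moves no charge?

Not yet. Valinomycin may be slowing your enzyme directly while uncoupling speeds it up. Losing roughly a third of the activity would erase a 1.5-fold stimulation, however tight your vesicles or replicates are. Adding CCCP afterwards cannot help, because the valinomycin is still there. The evidence for this inhibition is limited to one enzyme, so find out whether yours shares it.

Take detergent-solubilised protein, which cannot build a gradient, and assay it with solvent, valinomycin, CCCP and both compounds. Keep your usual donor and doses. If CCCP matches the solvent rate, record separate traces from fresh liposomes with solvent or about 10 µM CCCP, leaving valinomycin out entirely.

Let both traces run to exhaustion. NO at 30 µM can itself inhibit, sometimes only in uncoupled vesicles, so take both slopes at the same concentration near the activity peak, often 5–10 µM. Divide the CCCP slope by the control slope.

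A reproducible value near 2 that holds with a second donor system supports electrogenicity, though not proton pumping. A value still near 1 fits either electroneutrality or a gradient-insensitive limiting step. Measuring membrane potential directly distinguishes them.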